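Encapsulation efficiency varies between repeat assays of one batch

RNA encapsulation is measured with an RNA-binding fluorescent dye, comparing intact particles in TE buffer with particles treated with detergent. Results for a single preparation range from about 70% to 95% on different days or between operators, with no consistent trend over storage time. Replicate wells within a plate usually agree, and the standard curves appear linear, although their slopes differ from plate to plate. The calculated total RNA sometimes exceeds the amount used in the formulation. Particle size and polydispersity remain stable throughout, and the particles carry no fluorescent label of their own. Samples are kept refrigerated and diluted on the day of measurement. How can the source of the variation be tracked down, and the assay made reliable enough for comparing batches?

The likeliest source is the detergent (total RNA) measurement and its calibration. Agreeing replicates implicate something shared across a plate, and totals above input indicate a standard or dilution error. Check these in order:

- Standards may be mismatched or degraded. Detergent alters fluorescence, so run separate curves and blanks with and without it, using single-use aliquots of the payload RNA.
- Handling may release RNA. A change from 95% to 70% is sixfold in free fraction, so modest calibration errors cannot explain it alone. Dilute gently without vortexing, pipette at least 10 µL, and load TE wells first to avoid detergent carryover.
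- Lysis may be incomplete, lowering apparent encapsulation. Use 0.5 to 1% Triton X-100 for 10 minutes at 37 °C, then cool before adding dye.
- Reading conditions may vary. Use fresh, light-protected dye, fixed gain and a fixed five-minute incubation.

To separate these, plot free and total RNA individually from existing runs. Variable totals indicate calibration, dilution or lysis, whereas variable free RNA indicates handling or carryover. Then have two operators independently dilute one sample onto a shared plate.

Compare batches on the same plate, with two dilutions each and a reference LNP aliquot frozen in sucrose. Repeat any plate where the reference shifts by more than five percentage points or recovery exceeds about 110%.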